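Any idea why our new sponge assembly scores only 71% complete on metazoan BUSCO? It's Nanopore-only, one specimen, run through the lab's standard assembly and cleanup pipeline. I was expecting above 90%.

My best bet is that much of the shortfall comes from BUSCO itself. Sponges are poorly represented in the metazoan set, and some markers are absent or too divergent to detect, so even good assemblies often score in the 70s or 80s. Run the closest chromosome-level sponge genome with the same BUSCO version, lineage and gene predictor. If it scores similarly and lacks many of the same genes, yours is probably fine. Also try eukaryota, and protein mode after annotation, both of which often score higher.

Next, I would suspect the cleanup. Sponges carry many microbes, and contamination filters can discard host contigs, while duplicate purging can remove unique sequence. Run BUSCO on the raw assembly and after each step. If the score drops, inspect the discarded contigs in BlobToolKit and restore those with host-like depth and GC content and intron-containing genes.

Many fragmented BUSCOs or frameshifts would point to Nanopore errors, particularly with R9 data. Rebasecall with a super-accuracy model and polish with Medaka, or with short reads from the same specimen.

Finally, check depth on the host contigs alone, since symbionts may have consumed most of the run. Below roughly 25 to 30x, sequence more, ideally from enriched sponge cells. If depth is very uneven, try Flye with --meta. If it remains unclear, map RNA-seq reads and check whether sponge transcripts are really missing.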